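**Score cloudy halos as well as clear ones on levan agar**

On unstained agar containing high-molecular-weight levan, a spot of E. coli expressing a highly active endo-levanase can form a wide turbid halo overnight. The halo contains fructo-oligosaccharides, while levan farther away stays intact. Scoring only clear halos would discard this clone, so your best bet is to keep both turbid and clear zones as candidates and confirm them by thin-layer chromatography (TLC).

Concentrated purified enzyme gives a clear centre bordered by turbidity, so clouding does not require cells. Culture spots and enzyme spots are not a like-for-like comparison: enzyme dose, timing of release, bacterial products or variation between plates could explain their different appearances.

Levan digestion is the likely reason for the clouding, with partial digestion probably clouding the agar and further digestion clearing it.

**Procedure**

1. Prepare LB agar with 5 g/L high-molecular-weight levan, dialysed to remove small sugars. Add the appropriate antibiotic and 0.5 mM IPTG if required.
2. Spot 5 µL of overnight culture. Include an empty-vector control and, if available, about 20 µg of purified enzyme in 5 µL.
3. Incubate overnight at room temperature. Record turbid and clear zones separately.
4. Cut small plugs from each zone, its border, distant agar and the control. Melt them at 100°C.
5. Apply 0.5 µL of each to a silica TLC plate beside levan, fructose, sucrose, 1-kestose and nystose standards.
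6. In a fume hood, develop twice in chloroform, methanol and water (90:65:15 by volume).
7. Dip in water-saturated butanol containing 3% urea and 1 M phosphoric acid, then heat at 120°C for 10 minutes.

Intact levan stays at the origin. An oligosaccharide ladder absent from distant and control plugs indicates endo-cleavage. Fructose alone suggests exo-cleavage, although prolonged endo-digestion also releases it. A liquid time course is a workable way to follow the products, and initial reducing-sugar release measures activity.

**How far it holds**

This pattern holds for BT1760, purified or expressed without its signal peptide in E. coli BL21(DE3), on levan of roughly 5 MDa under these conditions. Clearing remains a useful sign with concentrated enzyme. Check before relying on either appearance with other enzymes, hosts, levans or incubation conditions.

Before a large screen, spot enzyme dilutions, buffer, heat-inactivated enzyme, and expressing and empty-vector cells on agar with and without levan, watch for two days, and run TLC on each kind of zone. Score turbidity if it requires both active enzyme and levan and coincides with oligosaccharides; otherwise, screen by TLC or reducing-sugar assay.

By default, keep every clone with a turbid or clear zone, and confirm it by TLC before calling it positive.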